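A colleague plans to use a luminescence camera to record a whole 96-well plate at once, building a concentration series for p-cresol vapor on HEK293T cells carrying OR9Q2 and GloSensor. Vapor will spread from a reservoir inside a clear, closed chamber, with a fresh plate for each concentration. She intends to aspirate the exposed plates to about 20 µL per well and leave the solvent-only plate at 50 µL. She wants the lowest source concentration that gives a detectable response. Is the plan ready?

A detection limit from this plan could make the receptor look less sensitive than it is. Cells under 20 µL give only about a third of the vapor peak they give under 50 µL, so small responses could disappear into the noise. Recording with a camera does not restore that signal. The solvent plate would also be an unsuitable blank, because it would differ in volume as well as in odorant.

I would revise the procedure as follows.

1. Seed and transfect all plates alike, including the one that will receive solvent alone.
2. Load the cells in CO2-independent medium containing 4% GloSensor reagent for two hours at 37 °C. Stagger the plates so that each gets the same loading time.
3. Leave 50 µL in every well of every plate. This is the essential correction. Dispense that amount at loading and omit the later aspiration, since uneven leftovers could distort the shape of the concentration curve.
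4. Equilibrate each plate for 20 minutes in a clean chamber, and record its baseline.
5. Add odorant to the reservoir, using the same source volume and position each time. Keep the source liquid clear of the wells. Give the blank plate solvent in the same way.
6. In a control run, also at 50 µL per well, fill the reservoir with forskolin solution. Forskolin does not evaporate, so a response reveals liquid transfer, which must be fixed before continuing.
7. Capture an image every five seconds for an hour, with identical camera settings throughout.
8. Extract each well's trace, subtract the mean blank signal at the corresponding time, and find the peak.
9. Plot the peaks against source concentration. Using a criterion chosen beforehand, report the lowest concentration whose response exceeds the variation among the 50 µL blanks.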